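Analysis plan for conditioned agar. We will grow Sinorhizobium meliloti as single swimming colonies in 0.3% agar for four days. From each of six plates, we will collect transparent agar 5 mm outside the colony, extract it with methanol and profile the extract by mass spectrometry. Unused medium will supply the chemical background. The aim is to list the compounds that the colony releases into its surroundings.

Each sample will be split before extraction, with one portion reserved for a viable count. Agar near a swimming colony can look transparent while holding millions of living bacteria per millilitre. Our samples may therefore contain cells, whose contents methanol would extract along with the released compounds. Subtracting unused medium cannot separate those two sources.

On a pilot plate, we will also sample about 16, 8, 4 and 2 mm from the colony edge, moving inward and changing tips each time. We will disperse 100 µl of agar in 900 µl of sterile water by vortexing and shaking, then plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. CFU/ml equals the mean colonies per drop divided by (0.02 ml × total dilution). An uninoculated plate will provide the blank, and agar spiked with a known cell number will measure recovery.

We will describe a sample as free of detectable viable cells only if it matches the blank and recovery is good. Extracts from populated positions will be reported as agar plus cells.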